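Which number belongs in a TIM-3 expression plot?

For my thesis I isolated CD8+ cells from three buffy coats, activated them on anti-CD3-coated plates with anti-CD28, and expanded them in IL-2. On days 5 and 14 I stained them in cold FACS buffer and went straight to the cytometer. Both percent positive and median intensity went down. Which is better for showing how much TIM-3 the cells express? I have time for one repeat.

Antibody applied to intact cells detects only the TIM-3 on their surface, and both your numbers share that restriction. By two weeks in IL-2, much of the protein can be intracellular. Your cells could have gained TIM-3 overall even as they became dimmer.

Use the repeat to get paired surface and total medians:

1. Label each harvest for CD8 and with a fixable viability dye, then make duplicate wells.
2. Give both saturating anti-TIM-3 for 30 minutes on ice. Wash, fix, permeabilize and block with serum.
3. Add the same conjugate to the total well for another 30 minutes, and buffer to the surface well. Wash twice and acquire.
4. Subtract each well's matched fluorescence-minus-one background, and plot day 14/day 5 per donor for both readouts.

The total ratio answers your question, while the surface ratio describes what ligands can reach. Titrate the second stain on TIM-3-negative cells, because opening cells increases nonspecific binding. This assay is not well established, and your cultures may behave differently, so blot lysates from both days too.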